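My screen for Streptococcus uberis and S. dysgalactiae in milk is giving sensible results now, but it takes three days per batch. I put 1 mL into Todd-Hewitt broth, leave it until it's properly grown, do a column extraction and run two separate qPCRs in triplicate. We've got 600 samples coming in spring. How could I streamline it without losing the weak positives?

Keep the enrichment, which protects your weak positives, but fix its length and simplify everything afterwards. Inoculate late afternoon, incubate for 16 hours at 37°C, and you can report the next day.

Replace the columns by pelleting and washing 200 µL of culture, then heating in 100 µL of 5% Chelex at 95°C for 15 minutes, all in plates. Run 2 µL in one multiplex probe reaction covering both species and an internal control, repeating only late or inhibited wells. That cuts 3,600 reactions to about 700.

Before spring, compare both workflows on around 40 milks, including your weakest positives and lopsided mixed infections. If weak ones drop out, add mutanolysin before heating or retain the columns. Test a six-hour aliquot too, as it might allow same-day results.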